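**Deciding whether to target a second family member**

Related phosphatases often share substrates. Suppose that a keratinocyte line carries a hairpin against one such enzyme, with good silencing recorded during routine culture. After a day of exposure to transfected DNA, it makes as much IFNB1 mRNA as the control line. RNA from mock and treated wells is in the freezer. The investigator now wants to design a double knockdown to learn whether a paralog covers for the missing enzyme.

A redundancy experiment presumes that the first enzyme was missing during the response. Silencing in routine culture cannot establish this, because stimulation can return some or all of a silenced transcript within a day. Expression in control cells may show no change at all.

Before building anything, assay the first phosphatase in the stored RNA from all four groups. Subtract the reference Cq from the target Cq to obtain ΔCq, and calculate the remaining fraction for each treatment:

R = 2^−(ΔCq_knockdown − ΔCq_control)

Test the hairpin-by-treatment interaction on ΔCq for both the phosphatase and IFNB1. If R were 0.15 after mock treatment and 0.85 after DNA, only 15% knockdown would remain at harvest. The matching responses would then be inconclusive, and the next experiment should be a single knockout, which does not rely on continued silencing.

If R stays low and immunoblots show depletion throughout stimulation, redundancy deserves testing, alongside saturation, pathway bypass and a true lack of effect. The blots matter because rebound is known only from limited mRNA evidence, and protein recovery has not been established.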